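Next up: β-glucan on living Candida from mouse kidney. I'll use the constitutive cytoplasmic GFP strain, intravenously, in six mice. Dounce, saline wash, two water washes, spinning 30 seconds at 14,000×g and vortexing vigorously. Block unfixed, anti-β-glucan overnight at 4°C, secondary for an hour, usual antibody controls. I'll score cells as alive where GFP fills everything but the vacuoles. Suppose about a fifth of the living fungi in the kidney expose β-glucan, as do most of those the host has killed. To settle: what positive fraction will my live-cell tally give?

The tally depends on how well GFP separates living from dead. Host-killed fungi are mostly positive, so any that still look alive will push the fraction up. Could enough of them get through to matter?

GFP is a stable protein, but it is also small and soluble, and it stays in the cytoplasm only while the plasma membrane holds. Killed cells become leaky, and oxidants and acidification can also destroy or quench the fluorescence. Mine will then face water washes, vortexing and a night in antibody solution, which gives ample time to drain. A bright, even cytoplasm with dark vacuoles also requires intact internal compartments, so dim or collapsed cells will fail my criterion. Only the occasional dead cell with intact membranes should pass.

For a rough sense of scale, take 100 fungi, of which 30 are host-killed and 80% of those are positive. The 70 living cells supply 14 positives. If one dead cell in ten passes as alive, I add 3 cells and 2.4 positives, giving 16.4 out of 73, or about 22%. That shift is probably smaller than the spread among six mice. To reach 30%, nearly half of the dead cells would have to keep a normal appearance throughout, which is implausible after this treatment.

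Cells killed during processing matter less still. The wall protects Candida against water lysis, and brief spins and vortexing do little harm. Hyphal compartments torn by the Dounce lose their GFP and drop out of the count. Any cell that dies quietly in the cold and stays green was alive in the kidney, so it belongs in the tally anyway. At 4°C there will be little growth or wall remodelling to change its staining.

My live-cell tally should come out at about a fifth β-glucan-positive, close to the true 20%.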